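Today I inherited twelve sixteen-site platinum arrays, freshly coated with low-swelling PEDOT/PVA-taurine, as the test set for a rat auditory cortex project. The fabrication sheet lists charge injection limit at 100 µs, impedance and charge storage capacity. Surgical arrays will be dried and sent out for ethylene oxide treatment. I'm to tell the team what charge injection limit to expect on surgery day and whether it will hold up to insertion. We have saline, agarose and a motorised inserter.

The sheet describes a coating that hasn't yet been dried or sterilised. A cool cycle and a bound dopant sound reassuring, but I should still expect a lower limit afterwards. The number I hand over has to come from pulsing sterilised, rehydrated arrays. Unchanged storage capacity wouldn't excuse me from that.

First I'll soak all twelve in buffered saline for 24 hours and take my own readings of all three quantities. For the limit, I'll apply charge-balanced biphasic pulses at 100 µs per phase, subtract the initial access step from the voltage at the close of the cathodic phase, and ramp the current until that difference hits −0.6 V against Ag/AgCl. Then the limit is current × 100 µs / geometric area.

Next, eight arrays get dried, sterilised, aerated and completely rehydrated. The other four get only the drying and rehydration. I want those controls because the evidence behind my expectation is slight and leaves open which stage does the harm. All twelve then go through exactly the same measurements again.

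I'll average the sixteen sites on each array and work out its after/before ratio, since there's no established factor to borrow. The surgery-day value and tolerance will come from the eight sterilised means. They should still be well above bare platinum.

Only then does insertion make sense. I'll drive sterilised test arrays, dry, into 0.6% agarose at 2–6 mm/s, measuring once they have rehydrated in place and again after removal. I expect little movement from the sterilised baseline. Comparing with the fabrication sheet would make me blame the inserter for a processing loss.

Finally, I'll check for detachment under the microscope, because electrical readings can hide it. My handover will say that agarose can miss failures, that implants should go in dry and only once, and that polarisation needs rechecking in cortex at the intended pulse width.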